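Dear student,

Porous culture inserts are meant to test whether cells can exchange lipid without touching. They sometimes say no when unfiltered medium from the same cells says yes, possibly because large lipid carriers cannot get through the pores.

Likewise, the single acid treatment that dissolves bacterial curli fibers from cultures can fail in gut samples, leaving no band on a blot. Debris may protect the fibers. Either negative could simply mean that something was stopped on its way. That brings me to your calendar.

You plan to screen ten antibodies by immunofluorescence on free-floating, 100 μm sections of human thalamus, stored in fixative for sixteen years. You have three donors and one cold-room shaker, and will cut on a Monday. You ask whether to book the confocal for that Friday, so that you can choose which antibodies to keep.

Your antibodies also have an obstacle to cross, and those held up will look useless. Fixed tissue is your equivalent of the insert or debris, probably slowing or depleting them. Friday allows just one 72-hour incubation, so you could reject good reagents.

You cannot bypass the tissue, but fresh primary often rescues faint, shallow staining without retrieval or clearing. Allow 18–24 hours under ultraviolet light to cut autofluorescence, then nine days for three 72-hour rounds at 4 °C, each freshly diluted to 1:200–1:250. Finish with two two-hour rounds of fresh secondary. Order triple the primary, and book the microscope for about eleven days after you start.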